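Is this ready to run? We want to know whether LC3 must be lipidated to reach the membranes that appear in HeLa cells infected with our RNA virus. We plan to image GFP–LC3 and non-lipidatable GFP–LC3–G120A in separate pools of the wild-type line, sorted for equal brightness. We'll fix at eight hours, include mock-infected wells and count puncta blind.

Best answer: Most people would ask whether the mutant is underexpressed, but your sorting covers that.

My concern is that you are testing a handicapped molecule in the company of its fully equipped natural version. When both need the same limited sites, the weaker can lose out despite being able to use them. In cell-free translation, natural transfer RNAs can take codons intended for laboratory-made ones, probably because their chemical modifications give them an edge.

Your cells still make their own lipidated LC3, which is invisible in your images and may be recruited first. You would then see a diffuse mutant and call lipidation essential when it was merely preferred.

In virus-infected HeLa cells, G120A can indeed stay diffuse in the wild-type background yet form puncta in ATG5 knockouts, which cannot lipidate LC3. Competition is an untested explanation, but the plan needs that second background either way.

Get a knockout and its parental line, and confirm that the knockout lacks the lipidated band, LC3-II, even after chloroquine. Express each reporter separately in each line, then apply mock treatment, infection or two hours of starvation. Starvation should induce puncta only with normal GFP–LC3 in parental cells. Subtract each combination's own mock count, since knockouts accumulate aggregates. If infection brings both reporters to the target membranes in knockouts, lipidation is dispensable.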